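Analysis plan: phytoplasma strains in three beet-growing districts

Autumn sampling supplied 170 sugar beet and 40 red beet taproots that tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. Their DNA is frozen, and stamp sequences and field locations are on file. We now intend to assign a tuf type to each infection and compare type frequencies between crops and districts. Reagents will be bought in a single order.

Coverage is the main risk to this comparison. The customary nested tuf assay may leave almost half of infected beets untyped, and losses may differ between crops. A second primer system can recover most of them, so we will purchase both systems, along with HpaII and TaiI.

1. We will first run Tuf1f/Tuf1r followed by fTufAy/rTufAy. Initial conditions will be 20 ng DNA and 0.4 µM of each primer in 25 µL, with 1 µL of a 1:30 dilution seeding round two. We will look for about 940 bp on 1% agarose.
2. Every negative or very weak sample will go directly to the second system, ahead of any repeat or re-extraction. Its original extract will be amplified with fusAF1/tufBR1 and then semi-nested with fusAF2/tufBR1. A gradient on a known positive will set annealing temperatures.
3. Each product will receive two separate digests, HpaII at 37°C and TaiI at 65°C, because HpaII alone would add tuf-d infections to the tuf-b total. As amplicon lengths differ, the 8% polyacrylamide gels will carry tuf-a, tuf-b and tuf-d references from the corresponding system.
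4. Sequencing will divide tuf-b into b1 and b2, with priority for samples in the nettle-associated tuf-a stamp cluster.
5. We will verify calls by sequencing every multilocus genotype and random roots from each locality. Longer sequences will be cut to the fTufAy/rTufAy region for alignment. Any tuf-d without the STOL stamp genotype will be re-examined.
6. Results by crop and district will show type frequencies and the number typed by each system. Roots failing both will remain as partial genotypes, so their stamp diversity is preserved.

Expected recovery rests on narrow evidence, and the failures remain unexplained. We will therefore calculate our own coverage before and after step 2. The second system will not replace the first without validation on a subset.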